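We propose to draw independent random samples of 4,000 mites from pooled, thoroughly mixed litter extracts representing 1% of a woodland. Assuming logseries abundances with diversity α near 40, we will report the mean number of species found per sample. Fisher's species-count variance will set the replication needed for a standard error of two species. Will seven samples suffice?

Review: A small sampled fraction paired with a classical variance made me pause. Error formulas for observed quantities become overconfident when attached to projections, because they omit the uncertainty about what went unseen. Fisher's levels off near α ln 2, and for regional richness extrapolated from 1%, the true standard error is three to five times larger.

That failure requires an extrapolated total, however, and the applicants will report species actually found in samples of a fixed size. Variation among such samples from one community is exactly what Fisher's formula describes.

The usual calculation stands. The variance is about 40 × 0.69, or 28, giving a standard deviation of 5.3 species. Dividing by √7 gives about 2.0, so I recommend proceeding with seven samples.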